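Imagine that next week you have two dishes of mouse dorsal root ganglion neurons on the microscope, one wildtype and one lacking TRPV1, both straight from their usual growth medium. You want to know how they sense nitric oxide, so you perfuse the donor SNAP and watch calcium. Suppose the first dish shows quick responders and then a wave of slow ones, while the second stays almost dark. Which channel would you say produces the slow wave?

It's tempting to say TRPV1, but that wave comes through TRPA1. In these unsensitized cultures, deleting TRPV1 all but wipes it out, even though mustard oil still gets TRPA1 going. So prepare a third dish, wildtype, and block TRPV1 with 1 µM BCTC three minutes before SNAP. Expect about two thirds of the slow responders to remain. Different labs get different answers with different agonists, so check yours in all three dishes, asking how many cells respond and how strongly. Whatever survives the blocker, don't hand it to TRPV1 on the knockout's word.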